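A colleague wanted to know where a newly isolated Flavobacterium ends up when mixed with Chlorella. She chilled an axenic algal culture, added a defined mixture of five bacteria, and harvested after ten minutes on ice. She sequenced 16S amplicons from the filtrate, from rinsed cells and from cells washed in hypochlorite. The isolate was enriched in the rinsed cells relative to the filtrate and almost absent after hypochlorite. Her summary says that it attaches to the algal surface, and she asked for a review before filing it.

Her reading is sound, and the reason lies in how she set up the experiment.

Loss of reads after bleach is ambiguous when bacteria have had a chance to take up residence in the host. In an established culture, a true endosymbiont can dominate the rinsed cells and become a minor component after treatment. Bleach may damage DNA inside the host, or the bacterium may have a plentiful extracellular stage, although neither explanation is firmly established. Such a taxon has to be called closely associated until imaging locates it.

Here, however, the algae began free of bacteria and met the isolate for only ten minutes on ice. Chlorella has a rigid wall, and such brief, cold contact gives no realistic opportunity for entry, let alone internal replication. There was no resident population for the wash to conceal.

She can therefore finish the analysis in the ordinary way.

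1. She should check the uninoculated algae and the extraction blank, to confirm that the isolate's reads came from her inoculum.
2. She should remove chloroplast and mitochondrial reads, then divide the isolate's reads by the total bacterial reads in each sample.
3. She should compare rinsed cells with filtrate in every replicate, since this enrichment is her main evidence of attachment. Passing the bacterial mixture through a filter without algae will show whether clumps are retained on their own.
4. She should report all three fractions and describe the loss after hypochlorite as consistent with removal of surface bacteria. These values are shares of reads, so they do not give the number attached to each cell.

The summary can be filed with the conclusion that the isolate attaches to the surface of Chlorella under the conditions tested. She does not need confocal or electron microscopy to exclude an internal population.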